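See a Pseudomonas colony clearing milk agar, and you might hastily call it a cooperator that does its share of digesting protein. But the halo mainly reports one enzyme, and growth on milk protein takes two. Mutants lacking the regulator RpoS make normal halos while depending on their neighbours for the second.

Now think of a young liver fluke lying still in a drug solution. You would like to count it as dead, yet a paralysed fluke can keep intact membranes and working enzymes for days. In both cases, we observe part of what success requires and award credit for all of it.

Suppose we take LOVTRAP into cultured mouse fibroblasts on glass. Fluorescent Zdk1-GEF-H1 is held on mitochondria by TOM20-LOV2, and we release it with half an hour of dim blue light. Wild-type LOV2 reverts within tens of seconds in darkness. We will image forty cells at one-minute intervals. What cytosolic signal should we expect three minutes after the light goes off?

If you said baseline, you have treated reversion as our halo, or our motionless fluke. The outcome we care about is recapture, which also takes accessible anchors and mobile cargo. Your prediction is therefore liable to overstate recovery, and you might call lingering contraction memory.

In human cells, this plain anchor releases GEF-H1 well and retrieves it poorly, probably because it aggregates. Inserting moxBFP with flanking coiled-coil linkers between TOM20 and LOV2 helps, though only about half of cells recover from long exposure. For mouse cells, suspect a signal that stays high, and settle it with a pilot. Use the full exposure, allow about half an hour of darkness, and compare each cell's bleach-corrected signal with its own baseline. If cargo fails to return, change anchors and at least double your cell count.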